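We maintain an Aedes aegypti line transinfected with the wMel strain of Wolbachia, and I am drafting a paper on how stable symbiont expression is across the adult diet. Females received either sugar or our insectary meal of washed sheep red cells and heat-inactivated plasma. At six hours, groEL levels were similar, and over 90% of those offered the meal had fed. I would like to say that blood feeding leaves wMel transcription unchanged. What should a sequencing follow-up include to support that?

It needs a matched meal made with unheated plasma. Heating is a treatment in its own right, because it disables components that would otherwise keep working in the midgut. In naturally infected Aedes albopictus, it can change host expression broadly and abolish an early rise in Wolbachia transcripts. Neither a high feeding rate nor deeper sequencing can substitute for the missing group.

First, verify that the current generation still carries wMel. Then obtain plasma that has never been heated, asking the supplier if necessary. Divide each sheep's plasma in two, heat one portion at 56°C for 30 minutes, and keep the other fresh or promptly frozen. Mix both 1:1 with the same washed cells. Note the anticoagulant, as EDTA inhibits complement, and test activity by hemolysis assay.

Offer sugar and both meals on the same day. Take at least four pools of five abdomens per group at six hours, adjusting replication to the variance you have already seen. A later sample would help too.

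Prepare libraries by ribosomal RNA depletion instead of poly(A) selection, and allow for bacterial reads being as scarce as one in a thousand. Express abundance as Wolbachia reads divided by host-mapped reads, times one million.

Report every pairwise contrast with its confidence interval. Your claim rests on unheated versus sugar. Unheated versus heated shows what heating does, while heated versus sugar concerns only the insectary diet. Check the result by calculating 2^−ΔCt, with ΔCt equal to groEL Ct minus a stable reference Ct, such as RP49. DNA qPCR will show whether bacterial numbers changed.

The evidence does not cover transinfected strains or establish complement as the cause, so your line may respond equally to both meals. For now, write that you detected no change at six hours after a meal containing heat-inactivated plasma.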